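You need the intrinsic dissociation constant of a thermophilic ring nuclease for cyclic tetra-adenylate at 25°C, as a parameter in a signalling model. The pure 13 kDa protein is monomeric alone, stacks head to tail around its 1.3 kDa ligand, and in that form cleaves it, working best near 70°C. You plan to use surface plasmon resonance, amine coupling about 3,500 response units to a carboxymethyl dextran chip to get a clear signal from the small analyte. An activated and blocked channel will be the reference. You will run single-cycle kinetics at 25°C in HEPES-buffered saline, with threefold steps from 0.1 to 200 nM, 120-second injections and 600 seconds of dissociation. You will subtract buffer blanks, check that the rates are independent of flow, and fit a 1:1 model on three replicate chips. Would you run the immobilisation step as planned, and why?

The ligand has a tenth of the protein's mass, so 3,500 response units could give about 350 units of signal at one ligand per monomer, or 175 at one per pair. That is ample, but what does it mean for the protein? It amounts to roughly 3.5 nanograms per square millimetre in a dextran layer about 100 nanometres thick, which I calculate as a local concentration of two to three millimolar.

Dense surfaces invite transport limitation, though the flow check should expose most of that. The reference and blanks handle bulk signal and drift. None of these checks tells me whether the ligand leaves the surface intact. At millimolar concentration on flexible dextran, monomers may readily stack around it, which would assemble working enzyme on the chip. The fitted off-rate would then be true dissociation plus loss through cleavage. Being 45 degrees below the optimum makes the second term small, but if intact ligand stays bound for many minutes, the first could be smaller still. I would risk an inflated dissociation constant that repeats perfectly on equally loaded chips.

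How large the error gets is known only from measurement, and the data on such enzymes are few. Crowded surfaces can understate affinity by more than tenfold at room temperature, with no evident tightening from the stack.

I would therefore replace the single loading with six, coupled from twofold protein dilutions between 1 µM and about 30 nM, and plot the fitted constant against immobilised response. I would also run a non-cleavable analogue, whose constant should stay level if turnover is responsible. The value for the signalling model is the plateau that the native ligand reaches on the sparse surfaces.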